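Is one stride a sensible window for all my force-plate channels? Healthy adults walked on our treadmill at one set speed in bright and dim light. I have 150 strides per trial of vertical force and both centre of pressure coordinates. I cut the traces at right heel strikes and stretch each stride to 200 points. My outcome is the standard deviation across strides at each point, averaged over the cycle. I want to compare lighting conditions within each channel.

Yes, one stride is right for that outcome.

Window length becomes a concern when you follow neighbouring trajectories and fit a slope to their log separation. That curve rises quickly for roughly 0.5–0.75 stride in vertical force, 1.5–2 strides in sideways centre of pressure and longer in the fore-aft direction, which the waveform's period does not predict. For such slopes, fitting over 10–90% of the rise is a useful option.

Your outcome is a standard deviation at matching phases of the gait cycle. It involves no growing separation, plateau or fitted slope, and a full stride includes every phase once.

Carry on by arranging each channel as 150 rows and 200 columns. Take the sample standard deviation of each column and average the 200 results. Overlay the strides to catch mistimed heel strikes, then make a paired bright-versus-dim comparison for each channel. Report the result as waveform variability in that channel's units, noting that centre of pressure variability includes changes in position on the belt.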